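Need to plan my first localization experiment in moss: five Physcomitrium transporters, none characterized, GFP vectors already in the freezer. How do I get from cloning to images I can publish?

I'd screen transiently, then publish from knock-in lines, allowing four to six months.

1. Check expression data and predicted targeting, then make GFP fusions at both ends where feasible.
2. Transform protoplasts from week-old protonemata using PEG and 15 to 30 µg of plasmid. Image after 48 hours.
3. Knock GFP into each native locus with roughly 1 kb homology arms. Select, release for two weeks, and reselect to lose episomal plasmid.
4. Confirm both junctions, copy number and fusion size, keeping three lines each.
5. Image protonemata grown on thin agar in glass-bottom dishes, collecting 500 to 550 nm, alongside organelle markers and wild type at identical settings.

If native signal is too faint, use a moderate promoter at a neutral locus. Treat ER signal cautiously, because overexpressed transporters often stall there. A green rim around chloroplasts may be autofluorescence, so confirm it is GFP by lifetime or spectral imaging before assigning a transporter to the envelope.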